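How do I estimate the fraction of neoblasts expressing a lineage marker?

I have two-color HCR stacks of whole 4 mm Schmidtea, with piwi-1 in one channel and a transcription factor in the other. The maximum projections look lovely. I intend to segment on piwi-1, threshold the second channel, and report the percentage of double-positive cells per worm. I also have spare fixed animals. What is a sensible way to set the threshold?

**Best answer**

Each intensity in those stacks arises from probes and hairpins diffusing into fixed tissue and staying bound through washing. A buried cell can therefore look negative because it stained poorly, lowering your percentage while projections still look fine. Before choosing a threshold, view single deep planes and plot cell intensity against depth at constant settings.

If the interior fades, stain your spares. The tempting remedy, proteinase K, extends labeling inward but hardly lifts brightness. Instead, follow bleaching with half an hour of DEEP-Clear S1 at 37°C, which improves both considerably and needs no help from digestion. Wash in SSCT and hybridize with 10 nM probes for two hours at 37°C.

Then run your four 30-minute probe washes at room temperature, for roughly triple what 37°C washing gives. Amplify overnight, wash, post-fix and mount in Fluoromount-G or ProLong Glass. Don't use Scale S4, or the fluorescence will disappear.

Set thresholds using no-probe and biological negatives, including irradiated worms for piwi-1, since cooler washes are less stringent. Evidence covers few transcripts, so hand-score some deep cells in both channels.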